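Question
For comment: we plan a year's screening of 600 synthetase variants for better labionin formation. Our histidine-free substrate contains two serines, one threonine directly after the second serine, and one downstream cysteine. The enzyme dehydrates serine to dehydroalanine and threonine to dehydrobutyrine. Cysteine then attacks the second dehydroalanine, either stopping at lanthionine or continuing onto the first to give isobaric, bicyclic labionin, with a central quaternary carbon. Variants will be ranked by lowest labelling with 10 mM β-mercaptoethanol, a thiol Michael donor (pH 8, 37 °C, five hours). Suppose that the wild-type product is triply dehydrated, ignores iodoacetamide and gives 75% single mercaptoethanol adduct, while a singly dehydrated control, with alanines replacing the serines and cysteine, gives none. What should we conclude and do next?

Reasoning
The number I would record is the fraction of peptide gaining one mercaptoethanol. For that to measure failed labionin formation, lanthionine must label and labionin must not. Lanthionine retains one dehydroalanine and one dehydrobutyrine, while labionin retains only the dehydrobutyrine. The tempting reading is therefore 75% lanthionine, with plenty of room to improve.

Could uncyclized peptide explain it? The lack of iodoacetamide reaction argues against free cysteine, and so against a mixed disulfide too. Triple dehydration excludes an unfinished wild-type substrate, and there is no histidine to form a competing crosslink.

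Everything then depends on dehydrobutyrine staying silent. I know it is usually much less reactive than dehydroalanine, and the control agrees. But that control is linear, with alanine before the dehydrobutyrine. In labionin, the same residue sits inside a ring, directly beside the quaternary carbon. Crowding could protect it, but the constraint could also twist its nitrogen out of conjugation with the double bond, making it a better Michael acceptor. The control removes the very structure whose effect I need to know.

Does seeing only one adduct help? It suggests that the two alkenes of a lanthionine product do not both react, but says nothing about dehydrobutyrine in the bicycle. Mostly lanthionine labelled at dehydroalanine fits the result, and so does pure labionin labelled to 75% at dehydrobutyrine. I can't tell which is true. In the second case, a year of selecting low labelling could favour enzymes that make less labionin.

The position of the adduct separates these readings. In lanthionine, the first serine position lies outside the ring, so tandem mass spectrometry should find the extra 78 daltons there. An adduct within the cyclized region may need NMR to assign it and establish the quaternary carbon.

I am confident of dehydration and cyclization, but would assign no labionin yield yet. I will hold the screen and locate the wild-type adduct first. If it is on dehydroalanine, screening can proceed, scoring only triply dehydrated product so that poor dehydration cannot win. If it is on dehydrobutyrine, this ranking must be abandoned.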